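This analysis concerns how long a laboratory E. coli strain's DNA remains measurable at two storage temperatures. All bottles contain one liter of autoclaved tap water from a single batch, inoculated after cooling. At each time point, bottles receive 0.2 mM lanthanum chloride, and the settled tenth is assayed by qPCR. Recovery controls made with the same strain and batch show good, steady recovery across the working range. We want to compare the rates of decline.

We will use lanthanum alone, as planned. Its capture can collapse when a procedure established in autoclaved tap water is moved to non-autoclaved water, and that situation calls for 20 mM sodium bicarbonate beforehand. Here every experimental bottle holds the same autoclaved water as the successful controls, so no such transfer occurs.

We will divide measured copies per liter by the control recovery fraction, regress the logarithm of the corrected values on time, and test the time-by-temperature interaction. Both slopes will be reported with confidence intervals.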